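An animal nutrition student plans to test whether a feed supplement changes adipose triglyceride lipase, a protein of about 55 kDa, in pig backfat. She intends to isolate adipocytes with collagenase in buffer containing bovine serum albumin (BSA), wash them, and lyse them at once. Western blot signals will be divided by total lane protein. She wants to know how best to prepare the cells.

**1. What could a quick reading of her blot get wrong?**

It could mistake dilution by albumin for low lipase. In human adipocytes, BSA can survive three extra washes and count as sample, even in unremarkable lanes. Some antibodies also give a false band near 60 kDa. Both are risks to plan for in pig cells.

**2. How would she check cells that had to be isolated with BSA?**

She would add three PBS washes and run the lysate against 0.03–3 µg of purified BSA. After imaging total protein, she would probe for the lipase and probe a duplicate strip for BSA. The preparation is acceptable if albumin contributes at most a few percent and the standards give no lipase signal.

**3. Which preparation should she try first?**

She should avoid adding albumin at all, digesting at 37°C with 0.05% collagenase I in BSA-free buffer, filtering, and washing three times in BSA-free DPBS. Pig cells may respond differently, so she should check yield and integrity on spare backfat and proceed without BSA if both are satisfactory.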